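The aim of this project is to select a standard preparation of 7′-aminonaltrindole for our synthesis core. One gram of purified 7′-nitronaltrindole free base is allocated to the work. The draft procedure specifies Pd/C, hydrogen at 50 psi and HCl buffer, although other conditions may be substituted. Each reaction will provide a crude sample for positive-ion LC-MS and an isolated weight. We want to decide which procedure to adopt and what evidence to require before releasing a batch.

The draft will be replaced with a Raney nickel and hydrazine reduction. Pd/C in HCl buffer converts part of this substrate to a monochlorinated amine, so a batch could show full conversion and the correct product mass while still being impure. The proportion is not established. The nickel route gives clean amine in good yield, needs no chromatography, and is the faster and less expensive option.

1. We will charge a flask with 690 mg of substrate and 30 mL of ethanol. After dissolution, 2 teaspoons of wet Raney nickel will be introduced in portions, followed by 561 μL of hydrazine (7.7 equivalents) dropwise.
2. Stirring will continue for 1 hour at room temperature under nitrogen, with gas free to escape. All handling will take place in a hood because of hydrazine's toxicity, and the pyrophoric filter cake will be kept wet.
3. To qualify a backup, two small portions of free base will be fully reduced over Pd/C, one under the draft conditions and one in acetic acid. Acetic acid gives a good yield and is expected to prevent chlorination, pending confirmation. Hydrochloride salts will be excluded as a precaution.
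4. Every crude will be examined for the amine at m/z 430 and for a separately eluting 3:1 pair at m/z 464/466.
5. A pair confined to the HCl run will qualify acetic acid as the backup. A pair in both palladium runs will prompt a search for chlorinated precursor or stray chloride. Its absence from both will allow the backup to proceed, with repeat analysis at full scale.
6. Any such peak will be reported simply as monochlorinated amine, since this measurement identifies neither position nor mechanism. Conclusions will be limited to this substrate.

The core will adopt the nickel procedure and release batches that show complete reduction and a clean chromatogram without the chlorinated peak.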